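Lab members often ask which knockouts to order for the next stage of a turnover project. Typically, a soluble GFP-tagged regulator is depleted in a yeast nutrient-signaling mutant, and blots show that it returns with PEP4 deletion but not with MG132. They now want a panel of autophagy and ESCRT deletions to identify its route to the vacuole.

Confirm that the protein reaches the vacuole before ordering the panel. Losing Pep4 might stabilize it elsewhere by changing nutrient signaling, leaving you with no route to find. How often this happens is unknown.

1. Image wild-type, mutant, pep4Δ and double-mutant cells with CMAC, scoring vacuole and cytoplasm separately. This matters most, because a direct substrate should collect in protease-deficient vacuoles.
2. Look for luminal fluorescence and 27 kDa GFP in the mutant retaining Pep4, because the tag survives delivery. Free GFP / (free GFP + full-length fusion) should rise in the mutant and drop without Pep4.
3. Compare band mobility before and after phosphatase treatment, because lost phosphorylation suggests that rescue acts upstream.
4. Examine individual cells from separate cultures, because only some may be rescued.
5. Validate MG132 on a known substrate and chase the double mutant with cycloheximide to expose other routes. Include untreated samples, because cycloheximide activates TORC1.

Order the panel if steps 1 and 2 show delivery. If rescue is cytoplasmic, record the site as unresolved and investigate signaling first.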